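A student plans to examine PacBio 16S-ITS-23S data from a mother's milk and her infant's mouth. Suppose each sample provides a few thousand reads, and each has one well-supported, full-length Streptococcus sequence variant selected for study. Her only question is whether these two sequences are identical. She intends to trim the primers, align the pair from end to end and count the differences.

Question 1. When can this kind of sequencing mislead someone about a genus?

It can mislead when zero reads are turned into an abundance limit. An abundant genus can go unrecorded even though the workflow detects it in other samples. This has little evidence behind it so far, and laboratories' results conflict. Anyone needing such a limit should therefore check their own workflow with duplicate mock communities containing the target.

Question 2. Does that concern apply to this student?

It does not, because her question is confined to two sequences that she will have in hand. She infers nothing from missing reads and estimates no abundance. Losing some other organism from either profile would not change the bases in these two variants.

Question 3. What should she do and report?

She should apply ordinary sequence quality checks, put both variants in the same orientation, remove the primers and align their full lengths. No test of genus recovery is needed. If there are no substitutions or gaps, she should report them as identical across the amplified region, and otherwise list the differences.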